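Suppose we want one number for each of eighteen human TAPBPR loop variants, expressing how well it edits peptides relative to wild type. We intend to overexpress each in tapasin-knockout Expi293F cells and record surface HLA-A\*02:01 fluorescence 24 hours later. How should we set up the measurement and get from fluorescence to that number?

Express each luminal domain on the HLA-G transmembrane domain, and calculate R = (mutant − vector)/(wild type − vector). The reasoning has four steps.

1. Write fluorescence as F = B + E + N. B is the empty-vector baseline, E is rescue requiring normal binding to folded MHC-I, and N is rescue that survives disruption of that binding. Treating these as additive is an assumption.

2. The TN6 mutation disrupts that binding, so TN6 minus vector estimates N. Ordinary intracellular TN6 rescues effectively. N is therefore large, and subtracting B cannot isolate E.

3. On the HLA-G anchor, wild type rescues and TN6 does not. Assuming N is also negligible for the other variants, F − B ≈ E.

4. Dividing by the wild-type chimera's rescue gives R ≈ E(mutant)/E(wild type). Include the TN6 chimera, which should score near zero.

E also depends on how much protein is present, so measure total and surface TAPBPR. Because R reports editing indirectly, use it to shortlist variants, and call them editors only after their purified ectodomains catalyze peptide exchange.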